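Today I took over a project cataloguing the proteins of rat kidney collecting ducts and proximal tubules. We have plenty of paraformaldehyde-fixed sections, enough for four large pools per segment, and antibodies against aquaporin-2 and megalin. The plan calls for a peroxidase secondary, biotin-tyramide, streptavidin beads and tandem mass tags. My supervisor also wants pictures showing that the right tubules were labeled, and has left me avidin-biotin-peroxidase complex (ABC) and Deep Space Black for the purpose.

My first thought was to sacrifice a pool per segment for pictures, since avidin might mask the biotin and the deposit might trap protein. But going from four replicates to three raises the standard error, which scales as 1/√n, by about 15%. That loss should be unnecessary. Stained sections can still be enriched after hot SDS lysis, probably because it unfolds avidin and leaves the covalent biotin tag intact. The photographed pools will therefore stay in the experiment.

1. I will biotinylate all pools identically, alongside a control without primary antibody, titrating biotin-tyramide for contrast from about 3 µM.
2. I will quench leftover peroxidase in 3% hydrogen peroxide for an hour and wash.
3. One pool per segment gets 30 minutes of ABC, a wash and the chromogen, so staining is not confounded with segment. I will image in buffer and retrieve the sections.
4. Every pool, black or pale, gets sonicated separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then held at 99 °C for an hour. I must not soften this step, because I cannot assume gentler lysis works.
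5. I will clarify, match protein inputs, reduce, alkylate and dilute to 2% SDS, then bind to streptavidin beads, wash and digest on the beads.
6. Each pool gets its own randomized tag channel, with its staining status recorded.
7. I will see whether stained pools join their own segment in principal component analysis and a clustered heatmap. I will also compare unnormalized totals, and set stained-to-unstained log ratios against those between unstained pools. A consistent shift beyond that scatter means adding a staining covariate or excluding them.

That last step matters here because the support is thin, comes from mouse brain at milligram inputs, and leaves room for small effects on individual proteins. Any pools cut from the same rat will be reported as technical replicates.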